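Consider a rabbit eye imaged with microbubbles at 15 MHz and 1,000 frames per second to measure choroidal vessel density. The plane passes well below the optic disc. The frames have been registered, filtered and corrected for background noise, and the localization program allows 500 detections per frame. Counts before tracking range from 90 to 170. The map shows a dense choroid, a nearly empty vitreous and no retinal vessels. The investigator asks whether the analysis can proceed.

Maps of this kind are built by finding bright peaks in each filtered frame, linking them into tracks and accumulating the tracks. When candidates outnumber the program's allowance, only the brightest survive. A faint layer can then disappear, probably because clutter and noise outrank its bubbles, even with an allowance above the expected bubble count. Such a case calls for an uncapped diagnostic reconstruction, followed by better denoising for measurement.

Here, however, the busiest frame contains 170 detections against an allowance of 500. The cap has rejected nothing, and removing it would give the same map. The investigator can proceed in the ordinary way.

1. Retain the existing preprocessing. The nearly empty vitreous and plausible, unforced counts indicate that clutter and noise are under control.
2. Confirm that detections were linked by optimal assignment, and keep tracks lasting at least 10 consecutive frames, since noise seldom persists along a path.
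3. Note the slowest flow that the filters pass. A temporal high-pass filter suppresses axial speeds below sound speed × cutoff / (2 × transmit frequency), or roughly 2.5 mm/s for a 50 Hz cutoff at 15 MHz.
4. Outline the choroid and accumulate its tracks on a fixed grid.
5. Divide the area occupied by vessels by the outlined area. Use the same grid, dose and recording length for any eyes that will be compared.
6. Record the imaging plane and processing settings with the result.

The blank retina has a familiar anatomical explanation. Rabbit retinal vessels occupy a horizontal band extending from the optic disc, and a plane well below it is expected to miss them. The report should say that no retinal vessels were reconstructed in this plane. If retinal measurements are wanted later, the probe should be repositioned to cross the band.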